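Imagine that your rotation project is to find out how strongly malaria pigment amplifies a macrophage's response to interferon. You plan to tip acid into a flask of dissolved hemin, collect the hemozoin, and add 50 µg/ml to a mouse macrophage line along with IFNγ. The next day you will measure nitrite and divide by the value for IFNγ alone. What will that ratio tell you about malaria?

Tipping in the acid is what should catch your eye. Fast addition gives clumps of crystals about a tenth of a micron across. There is a mouse macrophage line in which these amplify nitric oxide more than the same weight of parasite-sized synthetic crystals, although how much more is uncertain. Your ratio may partly reflect how you handled the flask.

Can you just revise it downward? No, because in IFNγ-treated mouse macrophage lines, acid-precipitated hemozoin of undetermined size can give less nitric oxide than natural pigment. You might be correcting the wrong way.

So add the acid drop by drop over twenty minutes, stirring, until you reach about pH 4. Turn off the stirrer and allow eighteen hours at 70°C. Wash the crystals and check under the scanning electron microscope that they are uniformly 0.8 to 1.0 microns. Then plate them beside natural pigment, heme for heme.

If the ratios agree, use your crystals for the nitrite work. If they disagree, show both, and quote the natural pigment's ratio as your answer about malaria.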